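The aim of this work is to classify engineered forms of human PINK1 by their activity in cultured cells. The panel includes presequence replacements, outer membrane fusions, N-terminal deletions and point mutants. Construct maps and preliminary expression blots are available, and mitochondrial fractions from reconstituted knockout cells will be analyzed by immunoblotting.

Predictions will rest on targeting route and construct boundaries, because abundant anchored PINK1 can yield no detectable phosphorylation despite reported Parkin recruitment. We expect activation upon depolarization when a suitable presequence engages TOM and everything from Ile111 is intact, preserving the predicted helix that packs against the C-terminal extension. Direct anchors should give little or no signal.

Constructs will be expressed at controlled levels alongside wild type, kinase-inactive D384A and matching HSP60 presequence fusions. Cells will receive vehicle or 10 µM CCCP, initially for three hours. OPA1 cleavage will verify depolarization, and basal PINK1 cleavage will indicate import.

Mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin will each be normalized to a mitochondrial loading control, then to depolarized wild type. Loss of phospho-ubiquitin alone will suggest faulty substrate recognition. Reduced accumulation with neither phosphorylation signal will prompt blue native PAGE, where helix interface mutants lose the PINK1–TOM complex more severely than D384A.

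Because laboratories report mixed results, the analyst must verify each anchor's behavior. Any positive anchored construct will be titrated, comparing phosphorylation with Parkin recruitment.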